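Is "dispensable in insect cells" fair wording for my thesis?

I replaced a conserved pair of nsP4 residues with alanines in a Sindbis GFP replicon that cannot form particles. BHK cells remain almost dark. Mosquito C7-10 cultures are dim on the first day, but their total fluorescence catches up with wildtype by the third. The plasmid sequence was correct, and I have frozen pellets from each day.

Not yet, because the plasmid only shows what went in. Wildtype revertants can displace a defective replicon within two or three days, without particles, and their GFP looks identical.

Extract RNA from the mosquito pellets, remove DNA, and sequence an RT-PCR product covering the pair, with input and no-RT controls. At each mutated position, track the wildtype peak's share of total peak height. An increase means the residues matter in insects as well, though you need a fresh clone to help distinguish reversion from contamination. Reserve "dispensable" for a genetically stable replicon that keeps up from the start.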